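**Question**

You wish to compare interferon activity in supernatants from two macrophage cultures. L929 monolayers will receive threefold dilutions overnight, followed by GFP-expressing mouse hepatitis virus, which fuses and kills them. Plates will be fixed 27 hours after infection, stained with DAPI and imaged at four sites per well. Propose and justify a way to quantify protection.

**Model answer**

The obvious indicator of infection is made by the very cells that infection kills. Any indicator of this kind may fail where damage is greatest, because failing cells cannot maintain it. Inner ear hair cells given high doses of cisplatin illustrate the danger: their identifying protein fades, probably because synthesis stops, while the cells remain and must be counted by structure.

In this assay the indicator is GFP, which peaks at roughly 20–24 hours and is then rapidly lost as cells die. Unprotected wells will probably have faded most by 27 hours. A dilution that slows infection could therefore look as green as no interferon at all, and weak activity would be missed.

Because some dead or dying syncytia stay attached, a GFP-based score would count their nuclei as uninfected. I would detect syncytia separately, as tight clusters of DAPI-stained nuclei, validating the settings on hand-marked images and equally dense uninfected wells. I would report their number and area alongside GFP area and cell number, calculating protection against same-plate controls. Since clustering cannot recover detached cells, I would also use a pilot time course to bring fixation forward to the GFP peak.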